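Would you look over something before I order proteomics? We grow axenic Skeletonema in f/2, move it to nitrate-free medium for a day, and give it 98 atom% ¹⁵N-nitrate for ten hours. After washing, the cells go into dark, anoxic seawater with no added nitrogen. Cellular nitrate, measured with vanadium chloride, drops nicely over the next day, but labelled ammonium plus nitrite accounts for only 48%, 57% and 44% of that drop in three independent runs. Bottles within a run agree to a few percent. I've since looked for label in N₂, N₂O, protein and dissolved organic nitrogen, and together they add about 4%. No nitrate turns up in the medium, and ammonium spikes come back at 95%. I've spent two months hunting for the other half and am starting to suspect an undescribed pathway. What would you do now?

Hold the proteomics and measure the ¹⁵N fraction of the cellular nitrate. A day without nitrate may not empty Skeletonema's stores, and vanadium chloride counts both isotopes. If the pool was only about half labelled, your budget is essentially closed. Different carryover between cultures would also explain why runs differ while bottles agree.

1. Analyse nitrate in any saved extracts from the start of darkness, using the denitrifier method after removing nitrite with sulfamic acid. Warn the lab about the high enrichment.
2. Multiply each nitrate drop by its measured ¹⁵N fraction and compare that with recovered label. Fractions near 52%, 61% and 48% would close your three runs.
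3. Meanwhile, check total ammonium plus nitrite. A rise matching the nitrate drop supports dilution, although protein breakdown can contribute.
4. If no extracts remain, repeat once, sampling cellular nitrate before and after loading. Growing a parallel culture on ¹⁵N-nitrate throughout should bring recovery close to 100%.

If the pool really is near 98%, check the nitrate assay by standard additions, subtracting nitrite, and measure total ¹⁵N in whole pellets and medium. That would catch label retained in the cells, including ammonium, before you pursue a new pathway.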